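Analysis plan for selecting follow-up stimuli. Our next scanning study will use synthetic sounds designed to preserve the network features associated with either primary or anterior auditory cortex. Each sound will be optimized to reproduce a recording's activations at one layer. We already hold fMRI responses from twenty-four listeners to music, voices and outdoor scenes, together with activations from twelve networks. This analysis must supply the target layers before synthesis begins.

We will assign layers with both regression and representational similarity analysis (RSA), and compare their agreement with each metric's own reliability before fixing any target. Regression can ignore features absent from cortex, while RSA includes all units without reweighting. Neither is established as correct. Resampling under just one could make a target look certain and commit the entire stimulus set to a scoring choice.

Regression will use cross-validated ridge fits from time-averaged activations to voxels. Squared held-out correlations will be divided by the product of measured and predicted response reliabilities. Each listener's regional assignment will be the median best layer across voxels.

RSA will use one minus the Pearson correlation between patterns for every stimulus pair. For each listener's region, we will select the layer with the highest Spearman correlation between dissimilarities and evaluate it on reserved stimuli. The ceiling will come from correlating each listener's dissimilarities with the remaining listeners' average.

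Only networks outpredicting a spectrotemporal filterbank will proceed. Depths, defined as (index − 1)/(number of layers − 1), will be averaged over listeners.

Across network-region pairs, we will correlate depths between metrics and, within each metric, between listener halves. Weak split-half agreement will indicate noise. Strong split-half agreement with much weaker cross-metric agreement will indicate metric dependence, which further recruitment is unlikely to resolve. Evidence on the size of this gap is narrow, so we will measure it ourselves.

Regional differences will undergo paired signed-rank tests across networks under each metric, with a check that within-layer weight permutation abolishes the ordering. Side-by-side plots will show each network's primary and anterior depths.

A single target will be adopted only where both metrics select it. Elsewhere we will synthesize from both candidates, labeled by metric. If only the ordering survives, the follow-up will contrast earlier with later stages. No outcome will be taken to establish shared computation.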